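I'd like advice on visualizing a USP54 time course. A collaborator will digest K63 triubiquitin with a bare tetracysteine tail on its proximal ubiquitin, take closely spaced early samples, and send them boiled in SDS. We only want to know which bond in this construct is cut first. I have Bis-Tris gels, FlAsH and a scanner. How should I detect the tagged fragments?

Missing the first cut is the common worry, but dense early sampling takes care of it. A detection reagent can also distort the process being measured, and FlAsH does slow USP54, which is why chains labeled before digestion should carry TAMRA on a single cysteine. To do that harm, however, it must reach the enzyme while cleavage is under way. Your samples will arrive denatured, with their products already fixed.

Go ahead with FlAsH. Reduce the samples with TCEP, add the dye in sample buffer, run the gel and scan it before staining with Coomassie. Early fluorescent monoubiquitin means cleavage beside the proximal unit, while early fluorescent diubiquitin means distal cleavage.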